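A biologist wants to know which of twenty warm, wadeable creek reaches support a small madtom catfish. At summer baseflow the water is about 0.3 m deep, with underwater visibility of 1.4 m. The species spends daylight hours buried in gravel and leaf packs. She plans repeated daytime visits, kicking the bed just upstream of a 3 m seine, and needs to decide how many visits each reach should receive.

A detection requires that a fish be exposed to the method and then be recorded. For an occupied reach, write per-visit detection as p = a × c, where a is the chance of exposure and c is the chance of recording the species once exposed.

For minnows and bass swimming in the open, a is high for a snorkeler. With visibility above 1 m, snorkeling then often finds them two to three times as frequently as a small seine. This madtom, however, is buried during the day. Its visual a is near zero however clear the water, while kicking dislodges it toward the net. She should seine as planned.

One visit fails with probability 1 − p, so k independent visits all fail with probability (1 − p)^k. Keeping that risk at or below m requires k ≥ ln(m)/ln(1 − p). If p were 0.4 and m were 0.1, she would need five visits.

She should estimate p from her repeat catches with an occupancy model that includes clarity, depth, velocity and temperature, then choose k using the lower end of its uncertainty interval.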